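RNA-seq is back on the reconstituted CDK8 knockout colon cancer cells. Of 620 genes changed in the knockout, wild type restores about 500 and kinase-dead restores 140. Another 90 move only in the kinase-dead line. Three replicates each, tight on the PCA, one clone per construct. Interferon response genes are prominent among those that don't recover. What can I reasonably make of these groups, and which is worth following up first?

I'd follow up the roughly 360 genes that wild type restores and kinase-dead doesn't, since they are your best candidates for dependence on CDK8 activity. All the groups are provisional, though. With one clone per construct, tight replicates show that each clone is reproducible, but can't separate construct effects from clonal ones.

- The 360 will include indirect targets, and the count assumes that the 140 fall within the 500. The mutant could also fail through lower expression or poor assembly, so check its level and co-IP with cyclin C and MED12. Even a folded mutant can bind ATP poorly and lose noncatalytic functions, though this varies and needs checking for CDK8.
- The 140 restored by kinase-dead suggest a structural role in the Mediator kinase module, although residual activity could also explain them.
- The 120 that wild type doesn't restore probably reflect clonal drift, off-target editing or the wrong add-back level.
- The 90 unique to kinase-dead are most likely clonal too, but the mutant could be displacing the paralog CDK19. I'd park them unless they recur.

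The interferon genes depend on which rescue failed. If only kinase-dead misses them, that fits CDK8's known phosphorylation of STAT1 Ser727. If wild type also misses them, be skeptical, because baseline interferon signaling varies widely between clones and can shift with transduction or mycoplasma.

Before any bench work, plot each gene's fractional rescue by wild type against its rescue by kinase-dead. Significance cutoffs can turn a continuum of partial rescue into apparently separate groups.

Next, treat parental and wild-type rescue cells with two unrelated CDK8/19 inhibitors, such as BI-1347 and senexin B, for 6 and 24 hours. Include the knockout to expose CDK19 and off-target effects. Run qPCR on about 20 genes spanning the groups, and test the same panel in freshly transduced pools or three independent clones per construct. Add an interferon gamma arm with a STAT1 Ser727 blot, since CDK8 often matters most during induction. Genes that respond early to both drugs and repeat in the new lines are the ones to build on. If genes repeatedly fail kinase-dead rescue but ignore both drugs, try a second inactive substitution and compare both mutants' ATP affinities with wild type.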